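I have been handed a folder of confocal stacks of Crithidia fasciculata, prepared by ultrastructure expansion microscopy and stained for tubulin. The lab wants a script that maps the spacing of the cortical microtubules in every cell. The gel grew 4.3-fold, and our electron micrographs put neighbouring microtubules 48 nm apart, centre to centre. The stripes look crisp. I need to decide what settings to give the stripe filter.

Multiplying gives me 206 nm, but that assumes this array swells just as the gel does. I can't count on that. In Trypanosoma brucei, corset microtubules end up about 300 nm apart, apparently sixfold expanded, while the gel, cell length and round axonemes all suggest about 4.7-fold. So checking my flagella would settle nothing. Nor can I borrow the sixfold figure for Crithidia.

I need the period from these images before I narrow anything. I'll take about ten flat patches near the coverslip, average just the slices holding the cortical layer, and Fourier-transform each. Looking perpendicular to the stripes, I'll search 0.8–2 times my prediction, roughly 165–410 nm, and note the strongest band's limits as 1/frequency.

How will I know it's the right band? Transformed back alone, it should give me the stripes, and the remainder should be mostly free of them.

Then the filter gets centred on the measured mean, with room for the variation among patches. My report will list that mean divided by 48 nm beside the gel's 4.3.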